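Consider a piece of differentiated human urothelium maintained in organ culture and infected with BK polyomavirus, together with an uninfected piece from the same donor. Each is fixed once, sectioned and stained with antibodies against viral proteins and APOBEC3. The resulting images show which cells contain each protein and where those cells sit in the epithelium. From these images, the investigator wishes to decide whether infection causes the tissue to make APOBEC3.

Most people would fix as soon as viral proteins appear, assuming that the response keeps pace. However, viral proteins can be widespread by day 14, whereas detectable APOBEC3 accompanies the later extrusion of damaged cells, mainly in their virus-negative neighbours. A section captures one moment, so fixing before extrusion makes responsive tissue look unresponsive. It follows that you should fix both pieces at about day 21, locate departing VP1-positive cells and compare their neighbours with uninfected tissue. Because that date is only loosely established, trust a negative only with late-stage foci and a working staining control.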